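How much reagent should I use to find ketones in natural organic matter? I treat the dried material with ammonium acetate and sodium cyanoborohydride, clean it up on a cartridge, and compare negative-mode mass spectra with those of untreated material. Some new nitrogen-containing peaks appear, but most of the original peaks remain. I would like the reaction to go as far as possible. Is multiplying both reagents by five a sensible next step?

That could make things worse. In this reductive amination, labeling can rise with dose and then fall. Going from 10 equivalents of ammonium and 2 of hydride to 50 and 10 can cost about half your nitrogen-containing signal, leaving a spectrum that looks underdosed. The cause is unknown and the evidence covers little material, so test yours.

Count equivalents against total oxygen, whose millimoles equal sample milligrams times oxygen mass fraction divided by 16. Set up 10/2, a fifth of that, five times that, and replicate vials without reagents. Use 2 mg per mL of anhydrous methanol under argon, delay the hydride by 30 minutes, and stir for two days. After evaporation, redissolve at pH 2 in a hood, since hydrogen cyanide may form, and extract. Adopt whichever dose gives both the most nitrogen-containing signal and the most extracted nitrogen.

To push conversion further, hold that dose for a week, although you will recover less carbon. Surviving peaks are normal, because they contain ketone-free isomers as well as unreacted ketones.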